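A malaria parasite glowing with QUMA-1 is easily read as rich in four-stranded RNA, since that is what the dye picks out in human cells. Yet in fixed parasites much of the glow comes from DNA, probably at chromosome ends.

Similarly, the genetic label Atoh1-CreERT2 marks touch-sensing Merkel cells in mouse skin, but in the mouth it can mark mostly other cells, whose pressure responses get misattributed. Both labels meet extra targets in a new setting.

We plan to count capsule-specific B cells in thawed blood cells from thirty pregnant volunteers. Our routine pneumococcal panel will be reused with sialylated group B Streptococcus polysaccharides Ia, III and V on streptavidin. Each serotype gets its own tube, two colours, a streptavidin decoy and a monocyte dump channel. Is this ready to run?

Here too, a borrowed label alone defines identity, so anything else it binds will swell the count.

| Part | Parasite | Mouth | Blood |
|---|---|---|---|
| Label | Dye | Genetic label | Capsule probe |
| Intended target | RNA | Merkel cells | Specific B cells |
| Also marked | DNA | Other epithelial cells | B cells binding several serotypes |

The plan risks overstating the volunteers' immunity. The extra B cells apparently hold the sugar through Siglecs, receptors for sialic acid. Being B cells, they escape the dump, and because they bind the polysaccharide itself, they take both colours and ignore the decoy.

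Before adding probes, block with 10 µg/mL anti-Siglec-9, trying 15–20 minutes on ice. Combine the serotypes in one tube, each with a unique colour pair. Count only cells bearing exactly their serotype's two fluorochromes, and report cross-reactive cells separately.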